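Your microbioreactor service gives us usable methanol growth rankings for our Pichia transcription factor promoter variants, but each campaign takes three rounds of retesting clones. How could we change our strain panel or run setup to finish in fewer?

The biggest saving is likely to come from verifying clones before they reach us. Pichia transformants often differ in copy number and integration site, and an extra copy of a transcription factor can outweigh the promoter effect. Integrate every variant at one locus, confirm both junctions by PCR and single copy by qPCR, and send three independent, restreaked clones of each. If targeting is poor, CRISPR-assisted integration or a ku70 host helps.

For the run, we suggest duplicate wells per clone in randomized positions, with the parent and the same native-promoter reference on every plate. Standardize the glycerol precultures, wash, and inoculate at equal OD, because carryover delays methanol growth. Keep methanol feeding identical, check that oxygen isn't limiting, and score lag and growth rate separately.

Your existing data should show which change matters most. If sibling clones differ reproducibly, fix strain construction. If the same clone changes rank between runs, tighten precultures and normalize to the reference. If only close neighbours swap places, treat them as tied, or try a second methanol concentration, such as 1.5% alongside 0.5%, to separate them.

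Then plan on one screen and one confirmation of the top few variants from fresh precultures, deciding beforehand what size of difference deserves a retest.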